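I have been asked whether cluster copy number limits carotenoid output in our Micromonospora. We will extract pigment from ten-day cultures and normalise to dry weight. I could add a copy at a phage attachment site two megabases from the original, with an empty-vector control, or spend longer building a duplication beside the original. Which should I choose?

The first design compares an addition, in new surroundings, with no addition. Anything contributed by the manner of delivery then gets booked to the thing delivered. I remember that lipid-protein disks used to bring a signal to blood progenitors can increase cell numbers even when empty, for unknown reasons, so a buffer control flatters the cargo.

My cargo is the extra copy, and its delivery includes a chromosomal address. An empty vector covers the backbone and disrupted site, but cannot show how the cluster performs there. I might call a favourable address a dosage effect.

In Streptomyces, one relocated cluster can equal two copies, though some labs find no gain. For Micromonospora that is only a suspicion, but I will choose the local duplication, which largely avoids the question. If it proves impractical, I will check position directly by deleting the native cluster and putting one verified copy at the attachment site. Across several clones, only the two-copy strain's advantage over that strain will count towards dosage.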